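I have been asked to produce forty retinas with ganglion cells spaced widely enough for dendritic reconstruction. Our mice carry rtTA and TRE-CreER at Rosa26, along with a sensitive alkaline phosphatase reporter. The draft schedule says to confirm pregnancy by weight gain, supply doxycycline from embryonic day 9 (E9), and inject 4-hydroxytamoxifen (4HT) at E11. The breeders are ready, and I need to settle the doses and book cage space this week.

That schedule leaves the Tet promoter idle until E9, which worries me more than any dose. An unused promoter can lose inducibility, probably through epigenetic silencing, and starts after about E5 tend to give few or no cells. More 4HT cannot activate CreER that was never made.

I will therefore check plugs daily and start every plugged female on doxycycline at E3, before I know she is pregnant. I will try 1 mg/mL in drinking water through E12, which is a reasonable guess and not an established optimum. With that fixed, I can vary a single intraperitoneal 4HT dose at E11.

I need doxycycline-only litters for background, plus positive controls given doxycycline from conception and then 4HT. Starting everyone at conception would risk recombination before the injection.

I will score retinas as blank, sparse (1–50 cells), or denser. Even a good regimen may leave about a third blank. If half prove traceable in my pilot, I will need at least 40/0.5 = 80 retinas across several litters.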